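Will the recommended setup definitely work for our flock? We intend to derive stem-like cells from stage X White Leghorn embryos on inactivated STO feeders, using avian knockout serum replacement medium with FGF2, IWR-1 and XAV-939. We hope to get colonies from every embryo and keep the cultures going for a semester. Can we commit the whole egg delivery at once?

Most people would plate everything and increase FGF2 if growth disappointed. Keep it at 4 ng/mL, with 2 µM IWR-1 and 2.5 µM XAV-939, since 10 or 20 ng/mL worsens passaging.

STO is the right starting point. With Rugao yellow embryos it gives colonies almost every time, compared with about a tenth of the time on primary mouse embryonic fibroblasts (MEFs). That unexplained advantage is not guaranteed in Leghorns, so check with a few spare eggs.

Pool their dissociated area pellucida cells and put one embryo's worth into each well, on STO and MEFs at identical live feeder densities. Read the plate after two to three days. If STO is clearly better, proceed with it. If both grow good colonies, either is adequate. If both are barren, investigate the feeder preparation, medium, embryos and handling.

Don't plan on a semester in this medium, where cells slow and begin differentiating after some six passages. Commit the delivery once the check succeeds, and use a long-term medium, such as Buffalo rat liver-conditioned medium on STO, for the extended cultures.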